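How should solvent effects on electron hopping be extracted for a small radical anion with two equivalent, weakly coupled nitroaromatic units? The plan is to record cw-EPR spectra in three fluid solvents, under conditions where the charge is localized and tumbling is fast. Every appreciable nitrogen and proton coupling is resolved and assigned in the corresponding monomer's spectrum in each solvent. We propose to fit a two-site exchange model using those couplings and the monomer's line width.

Start from the resonance frequencies. For a given set of nuclear spin projections, an electron on site A resonates at ν_A = ν₀ + Σaᵢmᵢ, summed over that site's nuclei. On site B it resonates at ν_B, given by the corresponding sum. Hopping at rate k interchanges these frequencies. Slow hopping broadens the separate lines, while fast hopping merges them at their mean, with an excess width proportional to (ν_A − ν_B)²/k.

Every appreciable coupling thus belongs in the sums. When some are hidden within the line width, as proton couplings are in zinc porphyrin dimer cations, a model built from resolved couplings leaves them out and can fit poorly. ENDOR is then useful for constraining them.

Here the monomer resolves all appreciable couplings. The sums are complete, and no hidden envelope remains to be added or averaged.

For each solvent and temperature, fit the monomer's couplings and width. Assign the full couplings to the occupied site, swap them on hopping, and fit only k to the dimer. Use the proposed model to compare the solvents, with no ENDOR step.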